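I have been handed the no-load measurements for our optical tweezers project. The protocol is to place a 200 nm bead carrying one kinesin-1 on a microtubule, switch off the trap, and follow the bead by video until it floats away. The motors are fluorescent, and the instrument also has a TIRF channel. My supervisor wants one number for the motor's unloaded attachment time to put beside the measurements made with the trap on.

My video records escape from the microtubule, and several detachments may precede one escape. The bead adds almost no drag, but it diffuses slowly, so a released motor could rebind between frames. With the trap pulling, that same release would appear as a backward slip, provided I could resolve it.

So one number will not do. I need the bare-motor duration too. Kilobase DNA can add something like 35-50%, although that is weakly established and my beads may differ.

I will label beads in a second color and record bead-free motors in the same chamber, allowing enough time, track, and dye lifetime for a doubled mean. I will fit each group with an identical minimum duration and bootstrap their ratio.

Then p = 1 − τ_bare/τ_bead estimates how often the bead rescues an escape, if gaps are brief and intrinsic detachment is unchanged. An exponential histogram cannot reassure me, because merging preserves that shape.

I should also compare speeds, test motorless beads for sticking, and see whether extra salt shrinks the ratio. My report will give both durations.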